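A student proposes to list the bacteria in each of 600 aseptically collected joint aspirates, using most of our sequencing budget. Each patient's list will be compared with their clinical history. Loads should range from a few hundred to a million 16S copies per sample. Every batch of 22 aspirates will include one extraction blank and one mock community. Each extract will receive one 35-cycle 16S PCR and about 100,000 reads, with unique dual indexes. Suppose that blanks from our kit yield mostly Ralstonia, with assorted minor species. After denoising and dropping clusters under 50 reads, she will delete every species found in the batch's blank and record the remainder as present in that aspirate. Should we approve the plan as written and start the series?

The subtraction assumes that a blank and an aspirate differ only in the patient's bacteria, so I need to see what else separates them. Reagents and cycling are shared within a batch. Index hopping could favour samples sequenced beside rich ones, but unique dual indexes largely dispose of that.

Each tube also receives its own random draw of contaminant molecules. Ralstonia is abundant enough to land in nearly every tube and be deleted. A minor species averaging half an amplifiable copy per reaction, however, would be missing from the blank about 60 percent of the time while appearing in roughly nine of the 22 aspirate reactions.

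Would the 50-read cutoff remove it? If 300 templates share 100,000 reads, each yields about 300 reads, so a single stray molecule passes easily. Denoising keeps it because its sequence is real. Among a million templates, that molecule yields less than one read. False species would therefore collect in the sparsest aspirates, and since load probably tracks infection and antibiotic use, they could produce convincing clinical associations. A concentrated mock community would look clean throughout.

Aspirates also contain human DNA, which can act as a carrier and improve recovery of trace contaminants. I cannot tell how large that effect is here, but it risks making a plain blank even less representative. Deletion could fail in the other direction too, if a little Staphylococcus splashes into the blank and erases a true infection.

Raising the cutoff would discard real minority organisms in rich samples. Repeating only the PCR would catch some stray molecules, but would reproduce contamination already well represented in the extract. Independent extractions test more, although recurring contaminants will sometimes appear in both and need a measured background frequency.

I am confident that the plan should not start as written. I will ask for a pilot of about twenty aspirates spanning the load range, each extracted and amplified twice, alongside a dozen blanks containing clean human DNA. We will fund the series only for loads where species reproduce and stand clear of that background.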